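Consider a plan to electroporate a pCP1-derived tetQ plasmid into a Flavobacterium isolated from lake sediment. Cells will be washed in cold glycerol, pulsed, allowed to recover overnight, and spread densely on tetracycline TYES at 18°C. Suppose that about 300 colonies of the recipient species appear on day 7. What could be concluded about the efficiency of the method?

The efficiency would rest on an indirect sign, the ability to form a colony. Such a sign measures an event only to the extent that it is absent without the event. Otherwise real cases and background are summed, and the total cannot tell us their shares.

Here the background would be cells that survived the pulse, took up no plasmid, and grew anyway. Dividing 300 by the mass of DNA could then credit a useless protocol with a respectable yield. Identifying the species does not help, as both kinds of colony belong to it.

Conjugations in F. psychrophilum show the danger. Its recipients can form hundreds of colonies on tetracycline TYES by days 6–7 with no plasmid in the donor. With a gentamicin marker, genuine transconjugants arise in 3–4 days and that control gives none. Since the cause is unknown, its extension to another isolate and delivery method is only a suspicion.

No efficiency can yet be stated. Pulse cells without DNA, and plate them at equal density on the same batch for the same time. Restreak random candidates and confirm them by plasmid extraction. If the control grows comparably, test aac(6′)-aph(2″) with gentamicin, again beside cells given no DNA.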